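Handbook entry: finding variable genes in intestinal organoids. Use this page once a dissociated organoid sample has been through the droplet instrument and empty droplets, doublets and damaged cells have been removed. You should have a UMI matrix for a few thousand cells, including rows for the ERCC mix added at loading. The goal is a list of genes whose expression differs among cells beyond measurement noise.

1. **Remove the ERCC rows, and fit no noise curve.** This matters most. Spike-ins can be far noisier than endogenous genes, which are nearly Poisson in uniform droplet controls after accounting for depth. A fit to organoid genes is also too high, because it includes biology.

2. **Total the endogenous UMIs, N_i, in each of the n cells.** Depth alone adds a dispersion of var(N)/mean(N)² to raw counts, so it must enter the calculation.

3. **Turn each gene's counts k_i into fractions, X_i = k_i/N_i.** Do not take logarithms, which would change the expected variance.

4. **Compute M = Σk_i/ΣN_i.** This estimates the fraction all cells would share if the gene were constant.

5. **Compute V = ΣN_i(X_i − M)²/(n − 1).** The weights compensate for noisier fractions in shallow cells.

6. **Score each gene by V/M.** Poisson sampling predicts V = M, with no dispersion or zero-inflation parameter.

7. **Simulate a cutoff.** Draw counts repeatedly from Poisson(N_i × M) and rescore them. Choose a threshold at which the average number of simulated hits is at most 5% of the observed number, to limit false discoveries.

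8. **Plot V against M on logarithmic axes.** Weak genes should hug the identity line. Leave any upward departure at higher expression alone, since it is expected in cells. High spike-ins are no reason to lift the line either.

9. **Review effect sizes.** Many genes may pass. Check that abundant ones exceed about 1 + 0.01μ, where μ is the mean count, because slight technical excess can remain, particularly above roughly 0.1% of total counts.

10. **Validate on our instrument.** The supporting controls are few and other labs report mixed results. Run homogeneous RNA and confirm that it follows the line almost throughout. This cannot test lysis, so hits are not guaranteed to be biological. Do not extend this page to plates or data without UMIs.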